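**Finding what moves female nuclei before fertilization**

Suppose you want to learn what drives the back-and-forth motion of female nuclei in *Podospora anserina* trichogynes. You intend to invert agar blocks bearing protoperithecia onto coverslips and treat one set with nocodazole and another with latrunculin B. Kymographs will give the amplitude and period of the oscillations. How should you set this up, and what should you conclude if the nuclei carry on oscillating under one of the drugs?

**Likely problem.** Continued motion in nocodazole may simply mean that microtubules remain. Tens of micromolar sounds ample, but vegetative hyphae mounted this way still show bundles at 175 µM. At 350 µM the bundles go quickly, leaving few traces, and trichogynes lose nearly all of theirs as well. The doses have been compared only by eye, and 350 µM is a working value, with the true minimum unmeasured. Outcomes also differ from lab to lab, so test it yourself.

**Possible causes.** The agar might dilute or delay the drug. Poor uptake, stable bundles or weak binding are other possibilities. The check below works whichever applies.

**What to do.**

1. Make 30 mM nocodazole in DMSO. About 11.7 µL per mL gives 350 µM and roughly 1.2% solvent. Look for precipitate, because the drug may not stay dissolved at that level.
2. Prepare controls with the same DMSO, and confirm that they retain bundles and oscillate normally.
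3. Treat a β-tubulin-GFP strain with about 30, 100, 175 and 350 µM, mounted exactly as for the kymographs.
4. Examine cells at the surface and farther in, both immediately and after 15 to 30 minutes. Success looks like diffuse fluorescence where controls have bundles.
5. In the real experiment, inspect tubulin in every trichogyne before scoring it, since the drug may reach some depths better than others. Analyze only cleared cells, and note how many you drop.
6. Keep latrunculin B at the standard 25 µM, which strips actin filaments from trichogynes almost at once. Verify this cell by cell with an actin reporter.

**Decision.** Stay with an ordinary nocodazole dose if it clears the bundles. Use a thinner block or a longer wait if depth or time matters. If nothing below 350 µM works, use 350 µM and check recovery after washout, because its toxicity remains an open question.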